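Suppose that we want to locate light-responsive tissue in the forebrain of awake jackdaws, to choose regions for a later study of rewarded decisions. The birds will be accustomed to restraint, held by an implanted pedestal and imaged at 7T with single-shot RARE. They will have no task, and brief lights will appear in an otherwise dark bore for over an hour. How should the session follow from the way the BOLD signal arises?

Film the eyes during light-only runs, and if the birds appear to doze, pilot a sip of water with each light. The reasoning comes from pigeons, so it needs checking in jackdaws.

Begin with what a voxel records:

signal = baseline + light response + motion artifact + noise.

Banning drinking is meant to shrink the artifact, but it takes for granted that the bird is looking. Habituated pigeons can shut their eyes and seem to doze in the dark, at a cost to the signal that remains unsettled. The ban also buys little. Pedestal-fixed pigeons hold their heads about as still when drinking as when resting, with similar temporal signal-to-noise in single-shot RARE at 7T.

Water does add a term. With light regressor L and water regressor W, the evoked signal is aL + bW. When the events always coincide, L = W, giving (a + b)L. Only the sum can be estimated, which is acceptable for choosing regions for a rewarded task.

The steps follow:

1. Habituate for about three weeks, then film. Open eyes and stable responses mean that you can keep unrewarded viewing.
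2. If the birds doze, obtain approval for water restriction suited to jackdaws. Pigeons go without overnight.
3. Leave the lower jaw free, and record it with a piezoelectric sensor plus a reference sensor.
4. Offer water during each 2 s light, requiring no response, then allow 28 s of darkness. Start from the pigeon dose of 0.2 ml for 1 s, adjusted with your veterinarian.
5. Check that the eyes now stay open and that drinking preserves head stillness and temporal signal-to-noise. Add water-only trials to look for water's own signal.
6. Collect five runs of 30 trials, finding the responsive entopallium in the first and measuring it in the rest.

If the jackdaws pass step 5, adopt this design and name the map a response to light plus water.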